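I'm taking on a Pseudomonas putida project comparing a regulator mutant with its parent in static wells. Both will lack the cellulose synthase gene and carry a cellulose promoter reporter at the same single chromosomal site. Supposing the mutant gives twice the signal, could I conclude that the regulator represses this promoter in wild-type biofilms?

Copy number isn't a concern, with one reporter in each genome. But I'd be treating an engineered host as neutral, and hosts can add effects that get credited to the experiment. Kinase substrates made in E. coli can already bear phosphate, probably from the host, which flatters the kinase.

My cellulose-free background might similarly flatter the regulator. In Vibrio fischeri, for reasons unknown, a shared polysaccharide deletion makes an almost negligible regulatory effect look twofold. For Pseudomonas that's only a suspicion, but my conclusion would cover cellulose-free cells alone.

To claim more, I need the effect measured with matrix genes intact. I'll grow that pair in the same static wells, disperse the biofilms fully and report its ratio. Running the deficient pair alongside gives a separate interaction test, and I'll accept that background only if the ratios agree within a narrow interval.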